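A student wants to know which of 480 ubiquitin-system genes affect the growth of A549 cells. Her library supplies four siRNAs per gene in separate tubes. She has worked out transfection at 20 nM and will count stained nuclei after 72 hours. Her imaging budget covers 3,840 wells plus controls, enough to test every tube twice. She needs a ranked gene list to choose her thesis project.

**1. How should she lay out the screen, and why?**

She should pool each gene's four siRNAs at 5 nM each, keeping 20 nM in total, and run two independent transfections. This takes 960 wells. Testing every tube twice and averaging would consume her whole budget, yet pools can rank genes at least as reproducibly. The likely reason is that mixing dilutes each sequence's off-target effects while all four act on the intended transcript.

**2. How does she get from counts to candidates?**

She calculates y = log2(count + 1) for each well, then z = (y − median)/(1.4826 × MAD). The median and MAD, or median absolute deviation, come from that plate's library wells, which assumes that most genes have little effect. She checks that the runs agree, averages each gene's two z values, and sorts the genes.

Further wells should go to new sequences, starting with the top candidates and using separate wells for validation. The main error belongs to the sequences themselves. An siRNA that slows growth by silencing the wrong transcript will do so every time, so matching duplicates do not validate a gene, and a third run adds little once two agree.

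**3. How can she tell whether this suits her cells?**

The evidence is narrow, it concerns agreement between libraries rather than true hits, and results from other labs are mixed. She should therefore screen a subset both as pools and as singles, with equal replication. She then correlates each format's gene scores with a reference made by averaging independent siRNAs from another vendor. Both correlations will probably be low. To judge the gap, she resamples genes with replacement many times and recalculates the difference between the correlations. She keeps the pools unless this bootstrap clearly favors singles.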